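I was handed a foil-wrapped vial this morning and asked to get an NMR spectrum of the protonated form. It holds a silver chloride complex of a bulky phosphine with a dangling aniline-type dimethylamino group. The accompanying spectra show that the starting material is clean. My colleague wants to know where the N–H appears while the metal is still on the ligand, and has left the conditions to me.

A rushed answer could give my colleague the spectrum of a ligand that has lost its silver. If I reach for triflic acid out of habit, AgCl is liable to drop out and leave protonated phosphorus, and cooling will not rescue it. I suspect HBF₄ too, although that is untested.

My instinct is to avoid extra chloride because it could make a chloroargentate. Here, though, that seems to be exactly what protects the complex: silver accepts a second chloride, balances the ammonium charge, and stays dissolved on phosphorus. So I need HCl.

First I'll run about 10 mg in CD₂Cl₂ at −70 °C for comparison. Then I'll stand the tube in a dry ice bath and add one equivalent, which is 0.25 µL of the 4 M dioxane solution for each µmol. A little concentrated aqueous acid would also serve, so I needn't fuss over moisture. The tube goes straight back into the cold probe. Leftover starting material won't surprise me.

I mustn't discard the sample if phosphorus gives only a hump. I'll try −60 °C, then −50 °C, where a broad doublet should emerge. That is my ceiling, since slow decomposition may start just above it. The window is known for just one ligand, so I'll watch successive spectra for decay.

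For nitrogen, I want a proton near 10 ppm, methyls about 1 ppm further downfield, and a ¹H–¹⁵N HSQC cross peak. For silver, I want an upfield phosphorus doublet with roughly three quarters of the original splitting. P–H coupling can mimic that, so the proton decoupler decides. Collapse to a singlet, with a wide proton doublet around 6.6 ppm, means the metal has gone. If our hardware allows, I'll also step the ¹⁰⁹Ag decoupling while watching phosphorus, expecting silver somewhere near 900 ppm.

I'll label the product a probable dichloride zwitterion, since its identification leans on calculation. I'll also tell my colleague that the N–H could be pointing at either chloride or silver.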